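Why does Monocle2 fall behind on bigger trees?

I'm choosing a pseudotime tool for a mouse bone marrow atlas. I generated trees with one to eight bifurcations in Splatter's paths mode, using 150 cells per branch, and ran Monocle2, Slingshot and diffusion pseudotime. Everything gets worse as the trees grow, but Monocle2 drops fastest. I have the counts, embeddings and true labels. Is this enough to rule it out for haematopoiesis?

Ruling it out now could blame Monocle2 for a simulation defect. Splatter doesn't force new branches away from old ones, so larger trees accumulate short-circuits, where non-adjacent segments nearly touch. These hurt some tools far more than others.

For each tree, calculate the fraction of nearest-neighbour edges linking true branches that share no branchpoint, both in normalized expression and in your embeddings. This diagnostic is unvalidated, so also inspect plots coloured by branch. Compare tools where such links are rare, then repeat with PROSSTT, checked likewise. Reject Monocle2 only if it still trails in both.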